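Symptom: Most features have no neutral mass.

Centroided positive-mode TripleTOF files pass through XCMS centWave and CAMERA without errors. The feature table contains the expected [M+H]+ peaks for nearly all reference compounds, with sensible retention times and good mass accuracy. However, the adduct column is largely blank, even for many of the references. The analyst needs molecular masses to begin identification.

Likely cause: CAMERA cannot calculate a mass from a solitary ion, and the companions may have been lost during peak picking. By default, centWave rejects any trace without three scans reaching intensity 100, which excludes many genuine TripleTOF adducts and fragments. Reducing `snthresh` will not help because that test comes later.

Remedy: Repeat peak picking with `prefilter = c(0, 0)` and `noise = 0`, accepting a longer run and a larger table. Find the references' co-eluting companions in the raw data, and compare how many appear in the old and new tables. Raise thresholds again only as far as those ions allow.

If masses are still missing, follow each companion through the workflow. If it remains undetected, revisit `snthresh`. If it sits in another group, try `groupFWHM` alone or relax the `groupCorr` cutoff. If it is grouped correctly, check that the adduct rules include it. Keep leftover features as provisional [M+H]+ ions.

Caution: This remedy has had limited testing, and its effects on false discoveries and quantitative precision are unmeasured. Verify new assignments by overlaying ion chromatograms.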